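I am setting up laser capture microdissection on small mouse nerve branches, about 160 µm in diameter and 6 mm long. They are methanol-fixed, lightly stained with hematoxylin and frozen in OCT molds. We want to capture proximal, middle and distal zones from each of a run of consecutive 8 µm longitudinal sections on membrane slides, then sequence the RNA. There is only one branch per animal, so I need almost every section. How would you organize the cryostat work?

The usual approach is to mount the molded block and align its face with the blade, but the nerve may have frozen sloping or bowed beneath that face. Capping the block with more OCT leaves it just as crooked.

A straight piece gives about (d − L tan θ)/t full-length sections, where d is diameter, L is length, θ is tilt and t is thickness. Yours would give 20 when level, about seven at 1° and none at 1.5°. You should therefore re-embed each nerve on a surface cut by the blade itself.

1. Freeze plain OCT on the chuck and section it until you have an unbroken flat area larger than the nerve.
2. Lock the head angle and mark the chuck's rotation. The bed matches the cutting plane only while both are preserved.
3. Recover the nerve, following the stain and keeping it cold. Remove all the old OCT you can, because a remnant underneath will prop it up.
4. Lay it down so that it touches the bed everywhere. If it arches, allow just enough softening for it to settle.
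5. Add a little chilled OCT and freeze immediately, without melting the bed.
6. Retract the head, return the chuck to its mark and let the temperature equilibrate.
7. Approach at 8 µm and collect from the first hint of tissue. Avoid overlapping the OCT on your slides, as this can weaken attachment.

Both ends should show within a few cuts of each other. A short profile moving along the nerve signals tilt, whereas separate islands suggest bowing.

Support for this technique is limited and may not carry over to nerve, so practice on spare branches. Compare RNA integrity with and without the transfer, pooling sections from two or three pieces per extraction. Its safety for unfixed tissue is not established.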